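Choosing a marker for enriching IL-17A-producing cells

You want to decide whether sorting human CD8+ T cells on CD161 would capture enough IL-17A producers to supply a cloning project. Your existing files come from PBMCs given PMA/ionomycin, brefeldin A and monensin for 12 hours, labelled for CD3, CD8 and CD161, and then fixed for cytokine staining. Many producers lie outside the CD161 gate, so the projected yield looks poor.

Do not reject the sort on these files. You would be sorting resting cells, but the projection uses cells whose surface CD161 was sharply reduced by stimulation. The protein appears to be internalized, and regating cannot restore signal the antibody never reached. Repeat the assay with CD161 stained after permeabilization.

1. Set aside unstimulated cells from each donor for identical handling.
2. Stain with viability dye, followed by surface CD3 and CD8.
3. Fix and permeabilize with a Foxp3/transcription factor buffer set, then block Fc receptors.
4. Combine anti-CD161 clone DX12 with the cytokine antibodies in permeabilization buffer, and stain for 30 minutes at 4°C. Other clones or buffers require validation.
5. Give two washes in permeabilization buffer and acquire.
6. Place gates using permeabilized fluorescence-minus-one controls, and confirm that an internal CD161-negative population stays negative.
7. Divide CD161+ IL-17A+ CD8+ T cells by all IL-17A+ CD8+ T cells. This fraction reflects surface and intracellular CD161 together.

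Because the supporting evidence is narrow, run the old and new orders side by side in a few donors. Retention, the stimulated CD161+ frequency over the unstimulated frequency, should move toward one with the new order. Persistently low retention calls for a look at cell death and a shorter stimulation. Unstimulated results should be similar across orders. Lower values after permeabilization point to epitope damage, and higher ones to background or a pre-existing internal pool.

Treat the revised fraction as a provisional guide to yield. Some CD161 may remain undetected, and some may be newly made protein held inside by the inhibitors. Before committing, sort resting CD161+ and CD161-negative cells, stimulate them separately, and measure IL-17A directly. Weight each fraction's producer frequency by its starting abundance to estimate the share that the sort would capture.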